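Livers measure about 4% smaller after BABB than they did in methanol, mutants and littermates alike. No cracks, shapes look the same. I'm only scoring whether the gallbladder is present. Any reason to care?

No, carry on scoring. A little shrinkage is normal in BABB, and 4% in both groups with shape preserved will not affect whether a gallbladder is present. Just confirm any apparent absence in the virtual sections, following the bile duct to where the cystic duct should branch, because a collapsed gallbladder is easy to miss in a surface rendering.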